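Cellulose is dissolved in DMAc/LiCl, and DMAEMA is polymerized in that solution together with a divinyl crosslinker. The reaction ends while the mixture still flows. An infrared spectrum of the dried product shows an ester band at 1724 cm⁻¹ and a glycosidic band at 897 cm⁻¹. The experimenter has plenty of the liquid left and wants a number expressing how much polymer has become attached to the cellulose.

Let C be the cellulose mass. The polymer comprises grafts G, free chains F and crosslinked particles M, all carrying the same ester. Thus R = I(1724)/I(897) ≈ k(G + F + M)/C, where k is a response factor.

Precipitation and washing remove F but retain the insoluble M, leaving k(G + M)/C. This exceeds the desired kG/C by a factor of 1 + M/G, which can be ten or more.

Eliminating M requires a physical difference. Before water is added, cellulose is dissolved, whereas the particles are suspended and around 30 µm wide. Therefore, dilute fivefold with DMAc/LiCl to lower the viscosity, spin for 10 minutes at 1,450 × g, and filter the supernatant through 10–16 µm pores. Precipitate the filtrate in water, soak for five days with changes every two days, vacuum-dry and measure R.

The derivation assumes that no cellulose sediments, so confirm that the washed pellet lacks the 897 cm⁻¹ band. Fine gel and trapped chains may persist, so R remains a relative index and cannot establish covalent bonding.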